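How can a thorough search miss something that is there? In scabies testing, the scraping blade chops up mites, and hatching breaks eggs. A reader looking for intact specimens can scan the whole slide and still pass over the pieces, unless trained to record them.

On a protein blot, an antibody against PTEN can largely miss one oxidised form of that enzyme, probably because its recognition site is covered. The signal fades although the protein remains. In both searches, the target has taken a shape outside the detector's repertoire.

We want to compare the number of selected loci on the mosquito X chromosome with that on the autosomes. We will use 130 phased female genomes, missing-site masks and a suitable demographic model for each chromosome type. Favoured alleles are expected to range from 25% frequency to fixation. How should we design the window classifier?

This count also spans several shapes of one target, so narrow recognition would make it too low.

- The reader or antibody matches a classifier trained on completed sweeps.
- Whole mites or unoxidised PTEN match fixed sweeps.
- Fragments or poorly detected PTEN match partial sweeps.

Whichever chromosomes have more unfinished sweeps would lose more from their count. Simulations supply what the analogy cannot: even centred partial hard sweeps tend to be labelled linked, and rarely soft, probably because they look like regions beside a fixed sweep.

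Therefore extend the usual five classes with partial hard, partial soft and a linked class for each. Simulate about 2,000 examples per class under each model, ending partial sweeps between 0.20 and 0.99. Labs disagree on the effect, so compare with five classes on held-out simulations. Check, for X and autosomes separately, that most partial hard sweeps are regained while the original classes stay about as accurate.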